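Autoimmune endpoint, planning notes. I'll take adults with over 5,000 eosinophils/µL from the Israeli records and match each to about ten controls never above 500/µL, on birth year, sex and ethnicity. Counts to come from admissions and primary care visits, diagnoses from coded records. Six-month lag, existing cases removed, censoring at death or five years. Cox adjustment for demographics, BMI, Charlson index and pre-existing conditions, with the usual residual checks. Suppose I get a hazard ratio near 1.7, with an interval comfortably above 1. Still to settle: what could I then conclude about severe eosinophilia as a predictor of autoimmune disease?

The first thing I'd ask is how your groups differ apart from their eosinophils. Counts above 5,000/µL will come disproportionately from admissions, so pooling settings won't cancel the effect of being ill and closely investigated. Suppose, roughly, that half your exposed group and very few controls were sampled in hospital. To generate 1.7 alone, admission would have to carry about 2.4 times the autoimmune diagnosis rate, beyond the first six months and after adjustment for comorbidity. Some inflation is likely, but that is a lot to ask of admission itself. Adjusting for setting and prior visit frequency would show its share.

Your controls are also unusually clean if "never above 500" includes follow-up, since that excludes people whose later disease raises their count. If this removed a fifth of candidates who had 1.5 times the risk, the ratio would rise by only about 10% relative to an unrestricted comparison. I'd define eligibility from counts up to the index date, but wouldn't expect the association to disappear.

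Finally, eosinophilia can be an early sign of disease that takes years to name, such as eosinophilic granulomatosis with polyangiitis. Six months won't remove all those cases. This matters greatly for causation, but a marker that precedes diagnosis still predicts it. A two-year lag and a breakdown by diagnosis would show how much is early presentation.

You could therefore conclude that severe eosinophilia predicts a new recorded autoimmune diagnosis in this population, with about a 70% higher hazard between six months and five years than in comparable adults with normal counts, after your adjustments. You couldn't conclude that eosinophils cause the disease, or that the count discriminates well between individuals. Report absolute five-year risks alongside the ratio, treating death as a competing event, so clinicians can judge what the excess means.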